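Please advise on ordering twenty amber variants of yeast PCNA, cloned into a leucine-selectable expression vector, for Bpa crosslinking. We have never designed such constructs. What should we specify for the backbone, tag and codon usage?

I'd order POL30 with its native promoter (about 500 bp upstream) and terminator in a CEN LEU2 vector such as pRS415. Amber suppression lowers expression, so include flanking restriction sites for moving weak variants to an ADH1 promoter or 2-micron pRS425. Check that your Bpa synthetase/tRNA plasmid uses another marker, commonly TRP1.

Before ordering, check either backbone for an often unannotated leucine tRNA gene upstream of LEU2. In multicopy pESC-LEU, it starts 463 nucleotides before the start codon and can sharply reduce Bpa incorporation. Its effect on CEN vectors is uncertain, but one repair covers all twenty variants. If present, have it deleted first, sparing the LEU2 promoter, and confirm growth without leucine.

Use an N-terminal His6-FLAG tag with a short flexible linker, allowing denaturing purification and sensitive blotting. A C-terminal tag has the advantage of detecting only full-length protein, but lies near PCNA's partner-binding surface and can impair function.

Keep the native yeast codons, put a single TAG at each chosen position, and end the reading frame with TAA so Bpa cannot extend the protein. Choose exposed residues bordering the surface of interest, avoiding the trimer interface and the modification sites K127 and K164 unless you are studying them.

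Also order tagged wild type, and request whole-plasmid sequence verification and a few micrograms of each construct. If timing allows, pilot wild type and three variants with and without 1 mM Bpa before committing to the rest.

POL30 is essential, so screen with the chromosomal copy present, then test useful variants by plasmid shuffle on Bpa. Include no-UV controls, since ubiquitinated and SUMOylated PCNA can resemble adducts, and expect some crosslinks between PCNA subunits.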